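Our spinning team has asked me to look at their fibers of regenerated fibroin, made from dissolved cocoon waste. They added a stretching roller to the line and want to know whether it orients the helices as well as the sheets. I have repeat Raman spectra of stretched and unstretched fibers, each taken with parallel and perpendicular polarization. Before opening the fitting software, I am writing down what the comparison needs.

Whatever I see at 1658 cm⁻¹ is light pooled from any α- and 3₁-helices present. Lining up the first kind favors the parallel spectrum, and lining up the second favors the perpendicular one. If the roller aligns both, amide I might stay balanced, and I would wrongly tell the team that nothing happened.

That makes the other helical bands, at 1266, 1241 and 1416 cm⁻¹, my priority. I'll fit each pair on its original scale with linked positions, widths and shapes, then turn the heights into P = (I∥ − I⊥)/(I∥ + I⊥). Repeats and about 15 refits from nudged starting values will give me error bars.

Stretching could raise P at 1241 through β-sheets alone, so I want to see 1266 and 1416 respond. If they become polarized while amide I stays flat, I'll infer alignment, probably of both helix types. Neither fiber gets described as random-looking unless all four bands sit firmly at zero.

There is little precedent for this cancellation, so I'll request polarized infrared near 1265 cm⁻¹ as a check. I won't quote helix percentages, which these spectra cannot disentangle from alignment.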